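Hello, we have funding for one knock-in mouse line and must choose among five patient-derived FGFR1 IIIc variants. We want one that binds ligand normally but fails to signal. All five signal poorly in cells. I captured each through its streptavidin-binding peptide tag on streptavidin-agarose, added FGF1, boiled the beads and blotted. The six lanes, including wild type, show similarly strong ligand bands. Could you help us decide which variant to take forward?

Hold off on choosing, because those bands may not reflect receptor binding. FGF1 can bind streptavidin-agarose directly, making defective variants look normal. The evidence is limited, so test FGF1 on your empty beads.

Repeat the comparison with FGF2, even though it is more basic. Use 5 µg per sample, wash with lysis buffer containing 0.3% Nonidet P-40 and then PBS, and process ligand plus empty beads alongside. Provided that blank is far below wild type, subtract it and divide by captured receptor. Shortlist variants that still match wild type at lower, nonsaturating doses.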